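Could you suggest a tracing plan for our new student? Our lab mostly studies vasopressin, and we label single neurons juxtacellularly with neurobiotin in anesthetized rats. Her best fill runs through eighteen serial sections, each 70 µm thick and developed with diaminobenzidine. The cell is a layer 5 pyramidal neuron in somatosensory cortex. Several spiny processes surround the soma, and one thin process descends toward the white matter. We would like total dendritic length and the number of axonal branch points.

Have her identify the axon and trace the remaining processes as dendrites.

Your vasopressin magnocellular cells need more care because they can send out several axon-like processes from the soma and proximal dendrites. Stopping at the first would put the others into the dendritic total, so in those cells each process must be followed to its end before it is named. Her cell, however, is a cortical pyramidal neuron, which normally has one axon that is easily distinguished from its spiny dendrites. The standard plan fits.

1. Align neighboring sections using blood vessels and the cut ends of labeled processes.
2. Confirm at 100× that the descending process lacks dendritic spines and joins the base of the soma or a basal dendrite.
3. Trace it and its collaterals as one tree, marking each branch point.
4. Trace the apical and basal dendrites and sum their lengths, stating any shrinkage correction.

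She should report the axonal branch count as a minimum, since distant branches may not have filled.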